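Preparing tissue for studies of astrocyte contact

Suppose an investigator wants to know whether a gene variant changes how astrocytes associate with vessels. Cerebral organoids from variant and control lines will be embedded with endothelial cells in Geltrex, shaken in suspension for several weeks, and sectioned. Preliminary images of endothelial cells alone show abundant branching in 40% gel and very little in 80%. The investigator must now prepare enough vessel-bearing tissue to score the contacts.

Scoring contacts requires that endothelial cells first reach the tissue. Embed both genotypes in 80% Geltrex, using 20 µL of gel and 5 µL containing 50,000 cells. The droplet serves as a temporary carrier: as it degrades, cells meet the expanding organoid and form networks there, even at a concentration that performs poorly alone. Following the preliminary images risks losing droplets, which break easily even at 60%. Because this guidance has a narrow evidence base, confirm droplet survival and CD31-positive ingrowth in each line before comparing contacts.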